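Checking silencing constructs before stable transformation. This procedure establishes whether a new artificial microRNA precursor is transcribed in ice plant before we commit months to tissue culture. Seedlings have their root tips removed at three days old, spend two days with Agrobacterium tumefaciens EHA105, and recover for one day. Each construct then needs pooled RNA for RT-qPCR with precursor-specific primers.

1. Harvest only cotyledons, then blot and freeze them immediately. EHA105 expresses mainly there in young ice plant, while roots show no detectable GUS staining and risk false negatives.
2. Keep root tip removal in the infection procedure. It raises the transformation rate, although the wound does not predict where expression appears.
3. Avoid pooling whole seedlings, because the other organs probably dilute the transcript.
4. Stain whole seedlings from a parallel infection with intron-containing GUS, which bacteria cannot splice. Evidence for this distribution is limited, so confirm it with your promoter.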